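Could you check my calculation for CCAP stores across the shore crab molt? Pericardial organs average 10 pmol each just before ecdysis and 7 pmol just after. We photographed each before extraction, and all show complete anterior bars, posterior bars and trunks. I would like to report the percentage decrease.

A false decrease arises when a peptide is concentrated in a region that gets left behind more often at one stage. ETH on the fragile bars is such a case, and an evenly distributed reference would miss the loss. Your photographs show whole organs at both stages, however, and CCAP occurs throughout them, so the ordinary calculation applies.

Use 1 − (7/10), and report a 30% fall in stored CCAP per organ. Add a confidence interval, treating each crab as the independent replicate.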